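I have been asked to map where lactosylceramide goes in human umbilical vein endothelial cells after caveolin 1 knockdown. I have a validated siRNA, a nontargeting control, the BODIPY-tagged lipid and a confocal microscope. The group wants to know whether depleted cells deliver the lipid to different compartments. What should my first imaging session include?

Most people would try a 15-minute pulse. But certain immortalized mouse fibroblasts lacking caveolin 1 look normal then, and accumulate glycosphingolipid in late endosomes or lysosomes only after hours. Findings vary between labs, and endothelial knockdown needs its own test. I'll give both groups 5 µM albumin-complexed probe for 3 hours, wash, and chase for 1 hour, all at 37 °C. Then I'll blindly score the fraction of signal overlapping LysoTracker in live cells, keeping the short pulse as a control. If knockdown raises overlap only after long loading, I'll map with that schedule.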